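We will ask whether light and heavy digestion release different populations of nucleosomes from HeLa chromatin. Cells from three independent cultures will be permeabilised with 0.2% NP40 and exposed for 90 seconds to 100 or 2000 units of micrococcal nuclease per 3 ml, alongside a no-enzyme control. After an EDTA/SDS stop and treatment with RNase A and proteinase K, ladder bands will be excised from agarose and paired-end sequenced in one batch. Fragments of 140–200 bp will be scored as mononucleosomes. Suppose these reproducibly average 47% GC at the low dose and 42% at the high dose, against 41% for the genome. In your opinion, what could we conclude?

The obvious reading is that light digestion preferentially releases GC-rich nucleosomes, while heavy digestion samples the genome more evenly.

Could histone-free DNA of similar length create the difference? Even at 60% GC, it would need to supply roughly 30% of the low-dose fragments to raise 42% to 47%. Most HeLa DNA is nucleosomal, and exposed DNA is cut rapidly into assorted lengths, so it should contribute little to an excised ladder band scored at 140–200 bp.

The reading therefore holds: the doses release different nucleosome populations. The early-released one is GC-richer, consistent with accessible, gene-rich chromatin, although GC content alone does not establish why it is released first.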